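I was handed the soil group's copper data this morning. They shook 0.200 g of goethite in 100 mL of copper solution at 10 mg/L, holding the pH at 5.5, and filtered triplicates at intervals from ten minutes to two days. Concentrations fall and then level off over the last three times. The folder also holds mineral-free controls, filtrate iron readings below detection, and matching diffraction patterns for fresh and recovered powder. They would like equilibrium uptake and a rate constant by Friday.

The usual approach is to calculate uptake by difference and fit a rising curve, and its flaw is that it cannot represent a solid that gives metal back. That matters when the sorbent transforms during the test. ZIF-8 in copper solution, for instance, can settle roughly a fifth to a quarter below its half-hour uptake. Reports of that behaviour are inconsistent, so anyone using such a material should check their own late readings.

Here the recovered powder has the same pattern as the fresh powder, and no dissolved iron was detected. The goethite has survived, and the concentrations level off without turning upward. I can use the standard treatment.

1. I will look at the mineral-free controls to see whether any copper was lost to bottles or filters, and allow for it if so.
2. I will calculate q = (C₀ − Cₜ)V/m for each replicate, using the initial and sampled concentrations, 0.100 L for V and 0.200 g for m. No value should exceed 5 mg/g, since that is all the copper supplied.
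3. I will plot mean uptake against time with error bars, and average the final three times for the equilibrium value.
4. I will fit the pseudo-second-order model, t/q = 1/(kqₑ²) + t/qₑ. On a plot of t/q against t, equilibrium uptake qₑ is the reciprocal of the slope, and the rate constant k is the slope squared divided by the intercept.
5. I will inspect the residuals and compare fitted qₑ with the measured plateau, as I would for any fit. A good fit will summarize the rate without proving a mechanism.
6. I will send both numbers with their uncertainties, along with the pH, dose, starting concentration and contact times.

The folder already holds what I need. I have no reason to discount the uptake or request further experiments before Friday.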